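A hasty reader, seeing a highly significant flattening of a mouse mortality curve, concludes that a drug slows aging. Another cohort may show the same survival benefit with little flattening. Probably the fitted slope and baseline compensate for each other as husbandry shifts the timing of deaths.

Likewise, one simulation model may beat another in every run of a particular protein, yet lose on a different protein. Variation among proteins can exceed the gap between models. Both analyses measure scatter inside one setting and mistake it for the whole uncertainty.

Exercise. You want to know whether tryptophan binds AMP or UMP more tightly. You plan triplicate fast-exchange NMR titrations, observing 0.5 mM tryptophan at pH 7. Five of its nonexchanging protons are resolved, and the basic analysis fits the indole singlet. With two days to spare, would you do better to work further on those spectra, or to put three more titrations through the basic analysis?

Solution. The singlet is your one cohort, or your one protein. Extra titrations sharpen its estimate, but neighbouring protons can give apparent Kd values that put the nucleotides in the opposite order. You could become surer of a preference peculiar to that signal. The reason for such disagreement is unknown. Unlike a second mouse cohort, however, the evidence needed to detect it will already be recorded.

Spend the time on the spectra. Fit all five protons individually, remembering that slight or near-linear shifts often yield extreme values. Provided the large, saturating shifts agree, compare the nucleotides by shared Kd and present the per-proton range. Otherwise, tabulate each proton's apparent Kd. Name a winner only if it stays ahead whichever proton you exclude. Shared fitting lacks validation for amino acid–nucleotide binding, so verify the result independently if much depends on it.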